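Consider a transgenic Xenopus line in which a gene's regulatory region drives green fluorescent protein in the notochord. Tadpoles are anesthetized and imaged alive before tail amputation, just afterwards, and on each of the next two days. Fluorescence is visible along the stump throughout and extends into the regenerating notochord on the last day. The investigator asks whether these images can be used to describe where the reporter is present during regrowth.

They can, and ordinary image analysis is sufficient. Wound closure distorts such a series when detection requires reagents to enter the notochord. In whole-mount hybridization, a newly cut tail stains readily while a sealed one may stay blank. That assay must be adjusted on healed specimens, with a 15-minute proteinase K digestion, 10-minute washes in PBS with 0.2% Tween, and approximately 24 hours in BM Purple containing levamisole.

Here the animals are alive and the cells make their own label. No detection reagent has to cross the wound epithelium, so there is no permeabilization to adjust.

Keep illumination, exposure and orientation constant, and avoid saturated pixels. Outline the notochord at matched distances from the amputation plane, subtract local background, and use nontransgenic siblings to judge autofluorescence. Follow several animals, then report the distribution at each time.

The customary caution about reporters applies. Fluorescent protein can outlast its transcript and pass to daughter cells, so the images locate the reporter without precisely timing transcription.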